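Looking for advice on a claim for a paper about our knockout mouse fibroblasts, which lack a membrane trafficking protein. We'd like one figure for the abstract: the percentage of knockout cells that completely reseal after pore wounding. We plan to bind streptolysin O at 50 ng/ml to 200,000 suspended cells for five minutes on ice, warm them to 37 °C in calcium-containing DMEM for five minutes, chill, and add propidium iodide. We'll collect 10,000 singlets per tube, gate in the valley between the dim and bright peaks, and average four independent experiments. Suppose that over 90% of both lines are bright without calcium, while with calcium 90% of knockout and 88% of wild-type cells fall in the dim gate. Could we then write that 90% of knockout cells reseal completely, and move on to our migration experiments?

A high dim fraction could simply mean that few cells were wounded, but over 90% of both lines are bright without calcium, which argues that the toxin works and that the knockout is not resistant to it. Selective disintegration of damaged cells could inflate the percentage, since collecting a fixed 10,000 singlets conceals losses. However, the calcium-free tubes show that unrepaired cells remain countable, and nothing stated suggests substantial loss in so short an incubation. Sampling error is small at that event count, and four experiments will show the variation between days.

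The remaining difficulty is what membership of the dim gate means. A boundary in the valley separates heavily permeable cells from everything less permeable. A cell that has removed most of its pores but retains a small leak could admit several times as much propidium iodide as an intact cell and still fall well below that boundary. The whole knockout dim peak could thus shift upward while the gated percentage stayed at 90%, although results differ between laboratories on whether partial defects show up this way. Partial repair is a plausible outcome of losing a trafficking protein, and neither the matching wild-type percentage nor the calcium-free control excludes it. These figures do not show that such a leak exists, but the word "completely" depends on its absence, and the plan contains no intact cells to define that baseline.

The claim should therefore not be written from the gate alone, and that conclusion is firm. Before moving to migration, include a tube without toxin for each line in the same four experiments, with identical calcium, dye exposure and instrument settings, and compare the position and shape of each wounded dim peak with its own unwounded peak. If they coincide, the abstract can say that about 90% of knockout cells excluded propidium iodide as well as unwounded cells after five minutes of repair. If the knockout peak is displaced further than the wild-type peak, that shift should be reported as evidence of incomplete resealing.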